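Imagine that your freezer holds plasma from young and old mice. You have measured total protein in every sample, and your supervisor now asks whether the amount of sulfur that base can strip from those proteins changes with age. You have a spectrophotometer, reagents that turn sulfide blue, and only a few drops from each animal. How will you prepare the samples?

Heat them with just alkali, detergent and zinc, and give them time. For half a milligram of protein in 50 µL, that means 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, shaken in a closed tube at 95 °C for 45 minutes.

You may feel that a reductant is missing. Resist reaching for ascorbate. Base does the job unaided, and ascorbate strongly suppresses the yield in sodium hydroxide at 80 °C, although we do not know why.

Each ingredient has a purpose. The phosphate is more reproducible than hydroxide. SDS keeps cooked protein out of your pellet. Zinc catches sulfide as it forms, and adding it after heating costs about four fifths of your signal.

Next, collect the pellet, wash it three times, develop methylene blue and measure at 663 nm, carrying standards and blanks through everything. Divide nanomoles by milligrams of protein, and check recovery with an albumin spike. You can now compare alkali-labile sulfur between ages, though quantifying polysulfides would take an independent technique.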